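When depleting Sec22b impairs antigen presentation in dendritic cells, a hasty reader credits everything to the intended block in delivery from the endoplasmic reticulum. Yet the depletion can also remove endosomes carrying IRAP, an enzyme needed for presentation, and this may explain part of the defect.

Similarly, bacteriologists mutate a small RNA to break its pairing with one site on a messenger, then alter that site to restore pairing. If the mutated bases also served a second, necessary site, rescue fails and a real interaction is dismissed. Both interventions remove more than was intended.

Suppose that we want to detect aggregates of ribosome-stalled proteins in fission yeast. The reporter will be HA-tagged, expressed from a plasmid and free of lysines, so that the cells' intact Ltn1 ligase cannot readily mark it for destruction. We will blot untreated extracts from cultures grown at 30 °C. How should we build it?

Replacing every lysine is another broad intervention with a narrow aim, and residues removed for one reason may have been doing other work. Here the intended loss is ubiquitin attachment, and the possible extra loss is the stability of the carrier protein. A scarce carrier could leave a blank lane, wrongly suggesting that these cells resist aggregation.

In budding yeast, lysine removal permits Rqc2 to add aggregation-promoting alanine-threonine (CAT) tails, but it does not guarantee visible aggregates. Lysine-free GFP accumulates poorly, possibly through misfolding, and shows none in plain extracts when stalled at rare arginine codons. The Protein A ZZ domain tolerates lysine removal and aggregates conspicuously when stalled on ribozyme-cleaved mRNA.

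Fission yeast may differ, so pilot that whole combination. Change every ZZ lysine to arginine, and follow it with a hammerhead ribozyme and in-frame GFP, without a stop codon. First compare versions with and without lysines that do stop before the ribozyme. Their bands should be similar, and a much weaker lysine-free band calls for another carrier.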